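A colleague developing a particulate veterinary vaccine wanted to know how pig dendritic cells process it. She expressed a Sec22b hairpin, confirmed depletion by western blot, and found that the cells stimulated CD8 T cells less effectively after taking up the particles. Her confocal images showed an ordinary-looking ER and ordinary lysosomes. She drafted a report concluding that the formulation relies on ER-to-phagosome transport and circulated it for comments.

Checking the ER and lysosomes is customary, but both can look healthy after Sec22b shRNA has stripped away most IRAP/syntaxin 6 storage endosomes. IRAP deficiency alone makes phagosomes mature sooner and reduces cross-presentation, so it could mimic her transport defect. She should stain IRAP and syntaxin 6 alongside Sec22b, keep confocal settings fixed, and graph both against residual Sec22b cell by cell. A shared decline would leave her conclusion unproven, while steady levels would make this alternative unlikely. The loss is known only from one hairpin in mouse cells, so pigs may differ.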